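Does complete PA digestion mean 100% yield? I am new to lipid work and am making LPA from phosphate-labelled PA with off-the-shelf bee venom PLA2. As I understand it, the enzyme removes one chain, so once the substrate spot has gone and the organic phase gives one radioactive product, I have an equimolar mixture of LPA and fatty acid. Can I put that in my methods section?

You need two more checks before writing that. Some commercial preparations take LPA a step further, to monoglyceride. Your label then becomes water-soluble phosphate, and the lipid left behind cannot be seen by radioactivity. A partly degraded sample therefore looks just as clean as an intact one. A contaminating phosphatase is the likely cause, although it has been inferred rather than isolated and there is no standard correction.

First, account for the label. Count the starting material, then chromatograph the aqueous phases from your digest and from a blank without enzyme, separating inorganic phosphate from unextracted LPA. The difference in phosphate counts, divided by starting counts, is the fraction dephosphorylated.

Second, look for the unlabelled lipid. Run the organic phase in 60:40:1 hexane/diethyl ether/acetic acid alongside monoglyceride and fatty acid standards, and visualise it with primuline.

If phosphate release and monoglyceride are both negligible, "LPA plus fatty acid" is fair. Otherwise, call the material crude or isolate the LPA by preparative TLC. Either way, report a yield measured from the LPA you recovered, since extraction loses some as well.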